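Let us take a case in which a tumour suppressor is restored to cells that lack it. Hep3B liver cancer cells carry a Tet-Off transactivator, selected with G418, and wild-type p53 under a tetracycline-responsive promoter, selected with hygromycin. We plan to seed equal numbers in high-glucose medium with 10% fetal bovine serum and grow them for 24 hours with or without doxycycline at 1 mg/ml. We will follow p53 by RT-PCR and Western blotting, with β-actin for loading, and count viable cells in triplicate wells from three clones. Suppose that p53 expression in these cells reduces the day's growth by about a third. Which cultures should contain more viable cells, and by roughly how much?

In a Tet-Off system, the transactivator drives transcription until doxycycline binds it and releases it from the promoter. We therefore have p53 on without the drug and off with it, and would ordinarily expect more cells in the doxycycline wells.

That expectation requires the drug itself to be nearly harmless. The switch normally needs only about 0.01 to 1 µg/ml, where direct effects over a day are small. Our stated dose of 1 mg/ml is a thousand times the top of that range, roughly 2 mM. Doxycycline inhibits mitochondrial translation and slows many cell lines at tens of µg/ml, so at this concentration we should expect growth arrest and extensive death. Only the p53-off cultures receive it, and its effect should far outweigh a one-third reduction in growth.

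As planned, then, the cultures without doxycycline should contain more viable cells despite expressing p53, probably by severalfold or more, although we cannot predict the exact ratio. All three clones would suffer alike, and confirming the switch by RT-PCR and blotting would not rescue the comparison.

We should check whether 1 mg/ml refers to the stock, use 1 µg/ml or less, and treat transactivator-only cells alongside. If cells then double in a day, 100,000 would become about 200,000 with doxycycline and 167,000 without it, giving the p53-off cultures roughly 20% more viable cells.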